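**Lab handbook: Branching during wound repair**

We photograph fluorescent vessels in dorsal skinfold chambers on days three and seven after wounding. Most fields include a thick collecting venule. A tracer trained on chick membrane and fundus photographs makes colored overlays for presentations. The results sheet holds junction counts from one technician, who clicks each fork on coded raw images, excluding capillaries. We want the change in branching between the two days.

1. Take the counts directly from the sheet. Counts become suspect when a tracer trained on other image types supplies them, because it can split a thick vessel into a false network and mark forks repeatedly. Ours come from a person viewing raw images, so the tracer cannot inflate them.
2. Divide each count by the area examined, so that fields are comparable.
3. Average the fields and subtract day three from day seven for each mouse, because the animal is the experimental unit. Report that change as usual.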